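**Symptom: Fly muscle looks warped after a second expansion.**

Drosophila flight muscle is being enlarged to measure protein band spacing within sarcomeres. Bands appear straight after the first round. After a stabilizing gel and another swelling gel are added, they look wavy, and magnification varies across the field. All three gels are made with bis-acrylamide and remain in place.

Treat fresh preparations between castings with 0.2% ammonium persulfate and 0.2% TEMED in plain water, omitting all monomer, for 2.5 hours at 37 °C. Do this for both the first and stabilizing gels, washing thoroughly afterward to avoid early gelation.

The radicals eliminate leftover vinyl groups on the cross-linker, which no rinse can extract. Otherwise, each new gel can fasten itself to its predecessor, potentially pulling bands out of line during swelling. Waviness alone does not prove this cause, so measure distortion alongside muscle prepared the old way.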